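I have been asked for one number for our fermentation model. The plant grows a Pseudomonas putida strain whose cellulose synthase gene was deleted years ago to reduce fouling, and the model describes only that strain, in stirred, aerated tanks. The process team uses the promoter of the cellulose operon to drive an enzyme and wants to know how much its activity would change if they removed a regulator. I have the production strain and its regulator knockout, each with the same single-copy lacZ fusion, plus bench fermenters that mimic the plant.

The missing synthase gene deserves a moment's thought. Such a deletion causes trouble when the strain stands in for bacteria that make their matrix, because it can change the apparent effect of a regulator even when both compared strains carry it. Here it stands in for nothing. The model describes the synthase-deficient production strain itself. Any interaction between the two mutations will also occur in the plant, so it belongs in my number. The pair I have is the right pair, and I can run the ordinary comparison.

1. I will grow independent cultures of both strains in the bench fermenters, using the plant's medium, temperature and aeration, and sample at the growth stage that the model covers.

2. I will mix each sample well and read OD600 from the same suspension that goes into the assay.

3. I will permeabilise the cells, add ONPG, stop the reaction while it is still linear, and record the time, the culture volume, OD420 and OD550.

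4. I will calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). The OD550 term corrects for light scattered by debris.

5. I will average technical repeats within each culture and take logs. Then I will calculate the knockout mean minus the parent mean, with its 95% confidence interval, and back-transform these to get the fold change.

6. I will hand over that ratio, its interval and the absolute difference in Miller units. If the ratio is close to one and the interval is narrow, I will advise modelling no substantial change in transcription.

I will label the value as applying to the production strain under process conditions, which is exactly what the team asked for.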